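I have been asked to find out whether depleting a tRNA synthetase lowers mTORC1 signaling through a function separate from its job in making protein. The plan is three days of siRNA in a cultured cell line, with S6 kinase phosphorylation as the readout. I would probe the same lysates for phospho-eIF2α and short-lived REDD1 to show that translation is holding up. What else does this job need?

If I saw two unchanged markers and wrote "independent of translation," I could be describing cells that had lost most of their protein synthesis. Three days of glutaminyl-tRNA synthetase knockdown in U2OS cells lowers measured synthesis by about 70%, with no rise in eIF2α phosphorylation and no loss of REDD1. It might be that uncharged tRNA stays too scarce to trigger GCN2 while REDD1 turnover adjusts, or that weaker label uptake inflates the apparent loss.

My cells need not behave that way, but good knockdown won't tell me whether they do. The leucyl enzyme can be depleted just as far with synthesis intact. So I need to do the following for each knockdown.

1. On day three, when I read the signaling, I will label for two hours with [³⁵S]methionine/cysteine in medium replete with nutrients and serum. I will include non-targeting siRNA, plus background wells given 100 µM cycloheximide 30 minutes before the label.

2. I will count acid-precipitable radioactivity, normalize to cell number or protein, subtract background, and divide by the corrected non-targeting value.

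3. If synthesis is down, I will titrate cycloheximide to a similar deficit across all three days, renewing drug and medium daily, and confirm with lactimidomycin. Three days at 10 µM reduces protein accumulation by roughly 85%. That gives me a starting dose, though accumulation is only a rough guide to rate.

4. I will blot both phosphorylated and total S6 kinase. Prolonged cycloheximide lowers the total and raises the phosphorylated fraction, whereas losing the glutaminyl enzyme lowers phosphorylation with the total unchanged. Even a large deficit therefore need not explain my signal.

The labeling matters most, so I will plate those wells with the first transfection and run the inhibitor series only if incorporation falls.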